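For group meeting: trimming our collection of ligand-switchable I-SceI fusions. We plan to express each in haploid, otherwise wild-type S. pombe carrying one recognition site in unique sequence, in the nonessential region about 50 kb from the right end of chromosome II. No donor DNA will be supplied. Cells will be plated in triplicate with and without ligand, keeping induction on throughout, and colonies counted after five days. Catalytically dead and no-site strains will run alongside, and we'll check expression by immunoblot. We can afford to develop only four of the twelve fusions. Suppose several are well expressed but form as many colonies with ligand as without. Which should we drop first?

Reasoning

The tempting reading is that a well expressed fusion that kills nothing cuts nothing. Immunoblots address absent protein, and the dead and no-site strains address toxicity from the ligand or fusion. Precise rejoining could hide cutting, but it restores the site, and continuous induction should keep reopening it. Mutagenic end joining would be expected to rescue only a small minority of cells.

The larger question is whether a break at this position is lethal at all. Everything beyond it is dispensable, so the cell can lose the distal fragment provided it caps the remaining end. Although the site itself is unique, it lies near subtelomeric sequences shared with other chromosome ends, so supplying no donor does not mean that no template exists. Resection can expose repeated sequence that permits recombination with another end, and new telomere addition offers a further route. Either can remove the site permanently. Five days also gives cells that arrested temporarily time to form countable colonies. How efficient this rescue would be is uncertain, but it could plausibly make an excellent nuclease look inert.

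The fusion also has time to act before plating. A leaky version could eliminate its site while the culture grows, leaving resistant cells that plate equally well with or without ligand. Equal counts could therefore describe an inactive fusion, a good switch or a constitutive cutter, and none of the planned controls separates them.

None should be dropped on these counts alone. The better plan is to move the site to an internal position with essential genes distal to it and no flanking repeats, where persistent cutting should kill most cells. Before plating, confirm by PCR and sequencing that the site remains intact in uninduced cultures. Fusions that lose the site without ligand, or retain it and still show no ligand-dependent killing, are then the first to go.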